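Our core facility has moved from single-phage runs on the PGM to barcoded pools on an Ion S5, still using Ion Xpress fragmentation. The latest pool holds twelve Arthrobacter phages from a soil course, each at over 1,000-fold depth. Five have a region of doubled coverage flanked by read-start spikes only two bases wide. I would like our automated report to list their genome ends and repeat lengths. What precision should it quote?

A sequencer can only report the DNA that reaches the library. When a genome's outermost bases are underrepresented, the spike and the coverage boundary both appear too far inward. A newer instrument and greater depth cannot restore missing fragments, so a two-base spike does not imply two-base accuracy.

Have the report say: "End positions are approximate, and either may lie roughly 75 bp further out. The repeat length is a likely minimum." Support for that figure is sparse and the mechanism is unknown, so do not program it as an offset or a guaranteed tolerance.

To check your own workflow, obtain virion DNA for each of the five phages. Place an outward-facing primer within the repeat, 150–250 bp from each spike, and Sanger-sequence directly, well past the predicted end. Look for the trace dropping to about half height at an untemplated A, and record the preceding base. Always test both ends, since an exact call on one side does not validate the other. Release exact repeat lengths only after recalculating them from those positions.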